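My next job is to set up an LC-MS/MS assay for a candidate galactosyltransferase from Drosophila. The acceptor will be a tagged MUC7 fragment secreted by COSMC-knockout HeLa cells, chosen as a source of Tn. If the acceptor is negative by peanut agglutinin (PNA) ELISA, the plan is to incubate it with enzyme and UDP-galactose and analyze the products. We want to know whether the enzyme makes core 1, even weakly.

Weak activity would give a small core 1 signal, and so would core 1 already on the acceptor. An ELISA cannot exclude amounts too small for it to detect. I know that MS turns up minor glycopeptides assigned as core 1 on a MUC1 reporter from COSMC-knockout HEK293 cells modified to produce core 3, and that PNA ELISA appears to let them through unnoticed. Reports conflict between labs, and the effect is not established for MUC7 in HeLa cells, so I must inspect my starting material.

Why would core 1 be there at all? The likely explanation is leftover activity of its synthase, C1GALT1, possibly because some enzyme folds without its chaperone COSMC. My decision does not depend on that being right. Any signal present before the reaction would confuse the assay, whatever its origin.

Above all, then, I will search the untreated acceptor exactly as I search the products. Serine and threonine get both HexNAc (203.0794 Da) and Hex1HexNAc1 (365.1322 Da) as variable modifications, plus whatever other glycans I expect. If I searched the acceptor for Tn alone, any core 1 it carried would first show up after the reaction, and I would credit it to the fly enzyme.

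To test the source cells, I will express the fragment in COSMC-knockout and C1GALT1-knockout HeLa cells, neither engineered for core 3. Both preparations will go through tag purification, desialylation, digestion and LC-MS/MS together. I will skip VVA enrichment, whose preference for Tn could hide what I am looking for. A match will count once electron-transfer fragments restrict Hex1HexNAc1 to a single residue, and an excess over the C1GALT1-knockout background will indicate residual core 1.

This assay calls for an acceptor that starts without the product, and deleting the synthase is a workable way to get one. I will use the C1GALT1-knockout fragment as soon as MS has confirmed its glycans.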